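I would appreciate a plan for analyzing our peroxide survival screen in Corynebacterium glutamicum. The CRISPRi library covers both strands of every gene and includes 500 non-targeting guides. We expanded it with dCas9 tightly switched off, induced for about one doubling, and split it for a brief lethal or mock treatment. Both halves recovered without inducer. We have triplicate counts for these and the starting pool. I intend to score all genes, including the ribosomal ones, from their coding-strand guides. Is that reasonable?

Counts in a screen like this reflect both how well each strain grew while its target was repressed and how well it survived treatment. With constitutive dCas9, repression lasts throughout library expansion. Strong coding-strand guides against dosage-sensitive genes then vanish before the stress, and the milder template-strand guides have to stand in for them.

Your library was expanded with dCas9 off, and one doubling after induction is too little to eliminate even a strain that stops growing. The strong guides should still be there, so your intended analysis is the right one.

1. Convert the counts to frequencies within each sample. Take the coding-strand guides for gene scoring and the non-targeting guides for the null.
2. Plot replicate agreement against mock-treated counts, and set the count cutoff where agreement deteriorates.
3. For every retained guide, calculate baseline fitness as log2(mock/initial) and stress response as log2(peroxide/mock), then average across replicates.
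4. Average the responses for each gene that has at least two retained guides. Handle ribosomal genes exactly like the rest, and list any gene with too few guides as unscored.
5. Calculate Z = (gene mean − null mean)/null standard deviation. Positive values suggest protection, and negative values suggest sensitization.
6. Compare each gene's guides with the non-targeting guides using a Mann-Whitney test, and correct for multiple testing.
7. Review each hit alongside its baseline fitness and operon position. Slow growers can appear enriched if the mock culture completed more doublings, and repression can extend to downstream genes.
8. Rebuild the leading hits as individual strains, preferably choosing genes that are last in their operons. Use the same induction schedule, count colonies before and after peroxide, and compare the surviving fraction with that of a non-targeting strain.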